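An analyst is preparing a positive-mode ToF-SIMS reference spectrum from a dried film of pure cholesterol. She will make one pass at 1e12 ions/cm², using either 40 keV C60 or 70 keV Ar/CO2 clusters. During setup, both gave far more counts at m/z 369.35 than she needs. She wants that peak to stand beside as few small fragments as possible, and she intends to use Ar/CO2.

The choice follows from how a peak accumulates. A dose D over an area A delivers D × A impacts. Suppose each ejects S molecules, of which a fraction p yield detected ions, and a fraction f of those ions appear at m/z 369.35. The peak then contains N = D × A × S × p × f counts.

Gentleness raises f, but the yield N/(D × A) depends on S and p too. A softer beam can therefore give fewer counts. This matters in single-pass, positive-mode imaging of dried brain, where Ar/CO2 trails 40 keV C60 and can nearly lose grey matter, making water clusters the starting choice.

Here, both beams already supply ample counts. The remaining ions number F = D × A × S × p × (1 − f), so the ratio she cares about is N/F = f/(1 − f). Both S and p cancel, leaving only the term that gentleness improves.

She should use Ar/CO2 as intended, record a fresh area of film, and save the beam settings with the spectrum.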